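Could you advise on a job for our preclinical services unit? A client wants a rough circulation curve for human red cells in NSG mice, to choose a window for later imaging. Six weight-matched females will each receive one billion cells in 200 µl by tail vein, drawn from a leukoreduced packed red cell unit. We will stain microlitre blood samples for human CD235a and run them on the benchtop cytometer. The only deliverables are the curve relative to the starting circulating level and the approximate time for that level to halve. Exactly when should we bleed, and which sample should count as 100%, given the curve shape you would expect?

The usual transfusion survival schedule takes a baseline after several minutes to an hour and then samples daily. That works for compatible cells because mixing finishes long before appreciable clearance. Your cells are unlikely to meet that condition. NSG mice lack functional lymphocytes, but they retain liver and spleen macrophages that remove human red cells quickly. Their favourable recognition of human CD47 and lack of lytic complement do not prevent this.

I would therefore expect a steep fall over minutes to a few hours, followed by a low, slower tail. A late baseline risks normalizing to the survivors and overstating the halving time. Mixing in a mouse is largely complete within a minute or two, so you can sample that early. A calculated baseline would be weaker, because it depends on assumed blood volume and complete injection.

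Detection should not limit you. One billion cells among roughly fifteen billion mouse red cells gives about 6% positive events, leaving plenty of range. The large dose might partly saturate clearance, which is a reason to cover several hours as well. Storage damage may steepen the initial loss, but that belongs in the curve for this unit, and leukoreduction makes donor white cells irrelevant. Nine tiny samples remove little blood. Residual inoculum at the tail puncture, however, could inflate the very sample on which everything depends.

Bleed about 2 µl at 2, 5, 10, 20 and 40 minutes and 1.5, 3, 6 and 24 hours after injection. Set each mouse's 2-minute CD235a-positive fraction as 100%, and interpolate the first 50% crossing. Use the saphenous vein, and stagger injections to keep early timings accurate. I am fairly confident of rapid early loss, but less sure whether halving will take minutes or a few hours.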